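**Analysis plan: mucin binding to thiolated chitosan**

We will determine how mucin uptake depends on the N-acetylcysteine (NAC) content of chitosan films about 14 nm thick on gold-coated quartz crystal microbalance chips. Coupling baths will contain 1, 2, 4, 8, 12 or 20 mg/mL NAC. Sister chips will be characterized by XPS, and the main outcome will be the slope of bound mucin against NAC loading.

The conventional analysis would regress bound mucin on total sulfur across all chips, but this confuses loading with coating damage. In this system, 12–20 mg/mL NAC gives thinner films, much stronger gold signals and severalfold more sulfur, about half of it attached to the metal. Partial removal of chitosan is the probable explanation. Such chips would lie at the far end of the axis and weigh heavily on the slope. We will therefore decide eligibility before examining binding.

1. **Preparation.** All couplings will run at 37 °C for 1 h with 0.2 M EDC and 0.05 M sulfo-NHS in 0.1 M MES at pH 6.5. Our reference condition will be 4 mg/mL NAC.
2. **Controls.** Each batch will include buffer-only and EDC/sulfo-NHS-only chips. The latter gain approximately 3 nm, an addition that could partly cover a loss in treated chips.
3. **Thickness.** Conditions whose ellipsometric thickness falls below the buffer-only value will be ineligible. This rule applies regardless of the spectrum, because sulfur does not reveal the thinning at 8 mg/mL.
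4. **Substrate signals.** A 162 eV sulfur component, or gold clearly exceeding the trace at low NAC, will also make a condition ineligible.
5. **Loading.** The predictor will be the free-thiol component at 164–165 eV. Signal near 168 eV will be omitted because it can come from MES.
6. **Range.** We expect sulfur of only around 0.4 atomic percent at the reference condition. If that is too little, we will test whether pH control helps by coupling at 16 mg/mL with the full mixture monitored and kept at 6.5 throughout. A pass on steps 3 and 4 will prompt a new, pH-controlled series, while a failure will keep our ceiling near 4 mg/mL.

We will report excluded conditions separately and fit mucin binding against free thiol using eligible chips only.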